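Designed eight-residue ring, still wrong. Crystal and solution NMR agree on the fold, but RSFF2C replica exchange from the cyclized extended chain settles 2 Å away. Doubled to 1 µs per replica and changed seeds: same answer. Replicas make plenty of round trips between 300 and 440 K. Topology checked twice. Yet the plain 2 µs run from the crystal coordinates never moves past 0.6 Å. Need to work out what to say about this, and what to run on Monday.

My best bet is a kinetic trap shared by every seed. Escape can require neighbouring psi angles to flip together, and with RSFF2C or its parent ff14SB, 440 K may be too cool, however well replicas circulate. A trapped cis/trans amide is also possible. Compare phi, psi and every omega with the crystal, especially before prolines or N-methyl residues, see whether the differing angles ever cross back and forth, and check chirality in the starting coordinates.

On Monday, rerun with only the ladder changed, extending it until crossings recur (try 550 to 600 K, watching for unwanted cis amides). If the wrong fold fades at 300 K, that implicates trapping. Also run the original ladder from the crystal. If the omegas differ, rebuild with the crystal's isomers, or bias those torsions. If psi stays stuck, separately try simulated tempering and, as a diagnostic, Amber96 psi parameters. Only if the wrong fold dominates despite reversible crossings should you blame the force field's preferences and try another, such as ff19SB with OPC.

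For now, say that the experimental fold is stable for 2 µs but wasn't recovered from an extended start, and that torsional trapping is likely but unconfirmed.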